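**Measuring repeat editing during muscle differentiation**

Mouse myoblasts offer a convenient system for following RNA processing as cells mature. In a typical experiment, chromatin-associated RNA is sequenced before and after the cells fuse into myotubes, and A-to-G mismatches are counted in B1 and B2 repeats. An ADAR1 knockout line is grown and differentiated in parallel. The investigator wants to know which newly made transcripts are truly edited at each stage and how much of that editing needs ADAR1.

These two questions need different controls. The ADAR1 knockout measures dependence on ADAR1, while establishing that a call is false takes cells lacking both ADAR1 and ADAR2. Chromatin-associated RNA is rich in introns, whose paired repeats are substrates for nuclear ADAR2. In non-neural human cells, ADAR2 can preserve nearly half of cluster editing. Discarding whatever survives ADAR1 loss therefore risks removing much of the signal under study.

Sequence wild-type, single knockout and double knockout cultures at each stage. Locate clusters in the pooled wild-type replicates by merging regions of one mismatch type within 100 nucleotides, with five sites as a starting minimum. When strand is disregarded, collect T-to-C as well as A-to-G. Treat C-to-T and G-to-A the same way, and choose thresholds that hold these noise classes to a few percent of clusters. Real isolated sites fail this filter and need another analysis.

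Next, hold the coordinates fixed and calculate E = G/(A+G) over reference adenosines in each genotype. Regions with too few reads cannot be judged. Accept a cluster if the double knockout lowers E by 85% or more, reject it if E is essentially unchanged, and otherwise record it as ambiguous. The single knockout plays no part in this decision.

For accepted clusters, calculate

ADAR1-dependent share = [E(wild type) − E(single)]/[E(wild type) − E(double)].

Keep introns apart from untranslated regions, which often rely more on ADAR1. The balance is what ADAR2 achieves unaided, which is not necessarily its share in normal cells.

Experience varies among laboratories, and low ADAR2 expression or mature mRNA libraries may leave much less residual editing. Check each stage by calling clusters directly in both knockouts. The margin of editing-type over control clusters reveals surviving activity in the single knockout and should close in the double.

Where no double knockout exists, describe reproducible decreases as ADAR1-dependent, leave persistent calls open unless variants or misalignment account for them, and give upper and lower limits for precision.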